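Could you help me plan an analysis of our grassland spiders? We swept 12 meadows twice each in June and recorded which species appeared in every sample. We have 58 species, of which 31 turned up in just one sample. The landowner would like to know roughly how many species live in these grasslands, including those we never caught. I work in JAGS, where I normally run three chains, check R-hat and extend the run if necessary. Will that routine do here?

Repeat visits reveal how easily species are overlooked, which lets you estimate how many escaped altogether. Add all-zero records for candidate species to a multispecies occupancy model, give every species a binary inclusion indicator, and sum the indicators to get richness N.

In JAGS with a Beta(0.001, 1) inclusion prior, those indicators can mix very slowly when almost nothing was missed, leaving R-hat for N high even in long runs. But over half your species appeared only once, so your survey is far from complete. Your usual routine is appropriate.

1. Give inclusion probability that beta prior, and give the logit-scale community means normal priors with a standard deviation near 2.25. Very wide normals and uniform inclusion encourage enormous upper limits.

2. Run three chains from different starting values. Check traces and R-hat for N and the hyperparameters, extending the run as needed.

3. Add candidates until the top tenth of the range from the smallest sampled N to the ceiling contains under 1% of draws. A known regional spider pool can serve as the cap instead.

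4. Estimate the fraction missed by averaging [1 − ψ(1 − (1 − p)^2)]^12 over the fitted community distributions of occupancy ψ and detection probability p. Above roughly 15–20%, expect a wide and often inflated estimate even after convergence.

5. Refit with other reasonable priors and with covariates such as sward height, since leaving out relevant predictors can produce a precise underestimate.

6. Examine the low end of fitted detectability. Too much weight there raises N, and too little lowers it. No check can exclude a group of spiders that sweeping almost never catches.

Once the chains agree, report the 58 observed species and the interval. If the missed fraction is as large as it looks, tell the landowner that more species probably remain but that their number is poorly known.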